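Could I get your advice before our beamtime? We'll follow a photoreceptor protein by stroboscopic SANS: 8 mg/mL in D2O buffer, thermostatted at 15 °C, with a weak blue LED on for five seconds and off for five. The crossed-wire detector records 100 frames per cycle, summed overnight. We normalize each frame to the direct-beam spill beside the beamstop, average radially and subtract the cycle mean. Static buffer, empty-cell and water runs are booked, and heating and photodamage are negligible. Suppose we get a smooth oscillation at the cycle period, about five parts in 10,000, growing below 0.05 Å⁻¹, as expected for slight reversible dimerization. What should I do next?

At five parts in 10,000, the question is what else could repeat every ten seconds. Slow drifts in flux or sample condition should average away over thousands of cycles, and you have excluded heating and damage. Counting noise deserves an error bar, but it would not usually produce a smooth trace across independent frames. Anything locked to the LED, though, accumulates just as faithfully as dimerization.

The LED driver is such a source. A wire detector depends on small charge pulses, discriminator thresholds and position encoding, so a switched current can slightly change its response through a shared ground or supply. Electronics need not produce a square wave, since supplies and components can settle gradually. Your static buffer, empty-cell and water runs cannot reveal this, because nothing is switching during them.

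Normalization would remove a uniform gain change, but your reference is a small patch on the steep edge of the beam. A minute shift in apparent position could alter its counts disproportionately, and the division would then imprint that change on the whole frame. The spill also contains some sample scattering. Dimerization itself should barely change transmission, so the reference ought to be almost constant.

Does the low-q rise rescue the interpretation? Only partly. After subtracting the cycle mean, a scaling error resembles the static scattering curve, which already rises at low q. Even in fractional terms, a positional error would be largest near the beamstop. The shape you expect is therefore one the instrument could imitate.

I would next repeat the run with the same protein, wiring, LED current and timing, but with an opaque cover stopping light from reaching the sample. Give it comparable counts, preferably in blocks alternating with illuminated ones, and reduce both identically. An oscillation that survives the cover is instrumental, whereas one that disappears would make me fairly confident of a real photoresponse. Until then, I consider an artefact too plausible to report dimerization.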